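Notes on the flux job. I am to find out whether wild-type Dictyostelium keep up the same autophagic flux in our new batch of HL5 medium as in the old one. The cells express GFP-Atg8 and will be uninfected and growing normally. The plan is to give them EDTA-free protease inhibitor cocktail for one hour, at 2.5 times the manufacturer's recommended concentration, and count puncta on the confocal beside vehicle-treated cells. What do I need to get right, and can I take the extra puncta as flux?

The essential step is to pair every inhibitor dish with a vehicle dish from the same culture and take the difference in puncta per cell. That difference is my flux estimate. A count alone would be ambiguous, since puncta can be plentiful either because many form or because they are cleared slowly.

Is there any reason to distrust the subtraction? There can be with concanamycin B. At 1 μM it needs about two hours to clearly block flux in GFP-Atg8 Dictyostelium, and that exposure also mildly changes puncta counts in the atg1 knockout, which cannot form autophagosomes. A response in those cells is not canonical flux. With that drug I would pilot exposure times in both the knockout and wild type, starting at 1.5 hours as a compromise.

But I have been given the protease inhibitor cocktail, at 2.5 times the recommended concentration for one hour, in uninfected, growing cells. This treatment roughly doubles wild-type puncta and causes almost no accumulation in the knockout. The usual reading therefore holds, and I have no timing to redesign.

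Here is the order of work.

1. Grow the reporter strain in each batch of medium to a similar density, and split each culture between two imaging dishes.
2. Add cocktail to one dish and the same volume of vehicle to the other. Stagger the starts so that each dish can be imaged at one hour.
3. Image with identical settings, and count puncta per cell by one fixed rule with the dish names hidden.
4. For each medium, subtract the vehicle mean from the inhibitor mean.
5. Repeat with independent cultures on separate days, and compare the differences between media, treating each day as one replicate.

I will keep to the hour as written and report the extra puncta as relative autophagic flux in the two batches.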